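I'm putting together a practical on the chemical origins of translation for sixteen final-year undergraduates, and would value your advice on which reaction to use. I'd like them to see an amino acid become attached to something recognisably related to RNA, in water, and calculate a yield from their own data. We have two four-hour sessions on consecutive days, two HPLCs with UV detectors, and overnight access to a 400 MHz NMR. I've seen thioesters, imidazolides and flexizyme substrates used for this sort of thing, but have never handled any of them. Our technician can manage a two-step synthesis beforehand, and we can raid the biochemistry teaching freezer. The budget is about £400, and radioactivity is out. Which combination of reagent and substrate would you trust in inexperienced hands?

I'd use alanine ethyl thioester with uridine. Your technician can make the thioester from Boc-alanine by coupling with ethanethiol in a fume hood, then deprotecting with acid. UMP or ATP from the freezer can react much less, probably because their diols are less acidic. That may vary with conditions, so test against uridine before substituting.

1. On day one, pairs mix 20 mM uridine with 200 mM freshly dissolved thioester in 0.5 M MES, readjust to pH 6.5 and leave at room temperature. Follow one by NMR overnight.

2. On day two, they dilute into cold formic acid at pH 3 to preserve the esters, then run C18 HPLC at 260 nm. Eight 20-minute runs plus controls fit comfortably.

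3. Yield is the combined 2′ and 3′ ester area over all uridine-containing peaks.

Expect modest yields, and rehearse beforehand. Imidazolides are faster but less forgiving, while flexizyme is better if you need real tRNA and already have the ribozyme.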